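A rinse in chloroform and methanol can make parasite DNA in cat faeces easier to detect. You might fear losing material, but the wash reduces substances that otherwise follow the DNA through extraction and hold back PCR.

Likewise, an enzyme that opens hairpin adapters for sequencing cuts poorly in a finished ligation, and well after column purification. Some unidentified leftover probably inhibits it. In both, signal depends on what accompanies the target.

That brings me to your project.

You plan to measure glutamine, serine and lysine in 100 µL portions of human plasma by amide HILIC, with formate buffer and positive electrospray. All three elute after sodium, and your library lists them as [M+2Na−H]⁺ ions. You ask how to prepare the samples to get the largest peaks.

Your targets also enter a sensitive process in company. Electrospray stands where the enzymes stood, and sodium is the interferent, so crude extracts may give needlessly small peaks. Unlike those inhibitors, though, sodium also forms part of your ion, and analogy cannot say which role wins.

For polar amino acids eluting after sodium, removing over 90% of it can enlarge these adducts, probably because suppression limits them more than sodium supply does. Expect sodium removal itself to shrink them only for the earliest, least polar ones, though positively charged lysine may be partly retained on the cartridge. Precipitate with 300 µL cold acetonitrile and pass through a conditioned 30 mg mixed-mode strong cation exchanger. Elute with 500 µL each of methanol and 1:1 methanol–water, both containing 0.0125% ammonium hydroxide. Pool with the flow-through, dry, redissolve in 100 µL of 90% acetonitrile, and compare absolute areas with precipitated-only extracts.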